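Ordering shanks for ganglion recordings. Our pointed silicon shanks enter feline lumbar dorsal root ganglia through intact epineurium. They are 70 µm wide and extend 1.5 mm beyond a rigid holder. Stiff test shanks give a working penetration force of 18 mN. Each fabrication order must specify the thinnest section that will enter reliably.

The ganglion is curved and mobile, so even pointed tips can slip, buckling shanks that look amply strong when assumed pinned (K = 0.7).

1. Use fixed-free conditions (K = 2), because an unrestrained tip needs about eightfold greater bending stiffness.
2. Calculate t = [12F(KL)²/(π²Ew)]^(1/3) from force F, length L, width w and E = 169 GPa. This gives 26 µm, twice the pinned answer.
3. Update F and recalculate, because thicker shanks need more force.
4. Add margin afterward, because forces and dimensions vary.
5. Film insertions into fresh ganglia, because performance right at this limit is untested.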